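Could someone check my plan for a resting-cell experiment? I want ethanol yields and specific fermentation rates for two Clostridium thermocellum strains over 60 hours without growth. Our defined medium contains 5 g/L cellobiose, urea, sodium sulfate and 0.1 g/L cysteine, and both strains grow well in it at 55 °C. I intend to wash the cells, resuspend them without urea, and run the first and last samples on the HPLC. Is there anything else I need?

Your numbers would understate what non-growing cells can do. Without urea, expect fermentation to slow after about a day and stop with around half the cellobiose left. One unproven explanation is that ammonium activates pyruvate phosphate dikinase and malic enzyme. Stop growth by limiting sulfur instead.

1. Leave out sodium sulfate and lower cysteine, which also supplies sulfur, to 0.01 g/L. Don't eliminate it or swap in sulfide, another sulfur source. With so little reductant, deoxygenate thoroughly.
2. Keep your usual urea, phosphate, vitamins and cellobiose. Replace any bulk magnesium or ammonium sulfate with the chloride. Trace metal sulfates are fine.
3. Wash growing cells anaerobically and resuspend them at an OD600 of 0.6 to 0.7.
4. Include a complete-medium control, which should reach an OD of 2.5 to 3. Also run sulfur-limited cells without sugar to measure products from glycogen. Expect about 0.2 mM acetate or less.
5. Sample frequently while the OD roughly doubles, and call the start of the plateau time zero. Much more growth suggests sulfur carryover. If a pilot leaves little sugar at the plateau, supply more.
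6. From then on, measure cellobiose, glucose, ethanol, acetate and lactate, which becomes a major product here.
7. Calculate fermented cellobiose as moles consumed minus half the moles of glucose released. Yield is product formed divided by that amount. Specific rate is cellobiose fermented, or product formed, per liter divided by both biomass concentration and elapsed time.
8. Report each interval separately, labeling the results as those of sulfur-limited cells. Rates drop quickly at 55 °C and more slowly at 45 to 50 °C, which two endpoints would hide.

The evidence for this recipe is narrow, and the concentrations may not be optimal. Check in both strains that sugar keeps falling and products keep rising beyond 24 hours while the OD no longer increases.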